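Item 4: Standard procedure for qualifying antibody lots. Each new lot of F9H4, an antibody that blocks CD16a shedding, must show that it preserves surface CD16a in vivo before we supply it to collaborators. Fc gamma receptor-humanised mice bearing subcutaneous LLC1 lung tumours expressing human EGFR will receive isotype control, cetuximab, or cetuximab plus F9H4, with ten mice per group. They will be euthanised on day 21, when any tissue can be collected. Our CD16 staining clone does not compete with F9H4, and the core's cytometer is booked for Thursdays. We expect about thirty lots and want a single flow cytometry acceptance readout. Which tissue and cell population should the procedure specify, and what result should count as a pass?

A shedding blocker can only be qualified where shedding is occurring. Where is shedding also the main thing that changes surface CD16a? The tumour offers antibody-coated targets, but it also exposes cells to prolonged receptor engagement and suppressive cytokines. Internalisation or reduced production could outweigh any protection from cleavage. Blood offers fewer such complications, though nothing in the design guarantees a loss there for F9H4 to prevent.

The choice therefore rests on observed behaviour that reasoning would not have predicted. With this tumour and antibody pair, circulating NK cells tend to lose CD16a under cetuximab, and active F9H4 preserves it. Monocytes do not show that loss. Within tumours, NK cells and macrophages can have lower CD16a even when the combination is controlling growth. The explanation is uncertain and replication is sparse, but comparing both tissues with an established lot would reveal the discrepancy.

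Specify CD16a on day-21 blood NK cells, identified without using CD16. Pass a lot when cetuximab alone lowers it relative to isotype and the combination significantly counters that loss. Because the size of the protection may vary, fix the acceptance limit from an established lot before testing the thirty.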